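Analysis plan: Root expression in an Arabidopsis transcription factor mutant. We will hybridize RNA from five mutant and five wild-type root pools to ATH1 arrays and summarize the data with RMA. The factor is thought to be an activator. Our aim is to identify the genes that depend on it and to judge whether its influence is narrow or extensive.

Losing an activator tends to lower more transcripts than it raises, while RMA forces all arrays toward one distribution. Unchanged genes can thus acquire intensity-dependent offsets and dominate the significant list, making a narrow regulator appear extensive.

We will therefore precede testing with M-versus-A plots, showing log2 genotype difference against average expression. A sloping or curved lowess trend will trigger correction.

From the N noncontrol probe sets, four successive passes will each exclude the (N − 5000)/4 with the most variable within-array ranks across all ten arrays. Ranks will be recomputed at each pass. The reference r will be each probe set's mean, trimmed by 25% per tail. For each array x, we will model M = x − r on A = (x + r)/2 by lowess with span 0.25, restricted to the 5,000 invariant probe sets to preserve true downregulation. All values will become x − f(A), where f is the interpolated curve.

We will check for level plots and reduced replicate variance, and report both gene lists. A uniform decline in all transcripts would remain undetectable.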